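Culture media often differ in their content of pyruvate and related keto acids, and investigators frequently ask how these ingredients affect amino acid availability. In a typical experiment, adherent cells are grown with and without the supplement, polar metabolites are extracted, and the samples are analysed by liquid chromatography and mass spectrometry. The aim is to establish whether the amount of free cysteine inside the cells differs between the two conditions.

Leave the thiol-capping reagent out of the main extraction, and use cysteine's stable triose phosphate conjugates as the readout. The customary reagent, N-ethylmaleimide (NEM), traps cysteine as quickly as reversible carbonyl adducts release it. Even mild capping thus counts bound cysteine as free and can erase the effect of pyruvate. The thioethers 1DC, from dihydroxyacetone phosphate, and 3GC, from glyceraldehyde-3-phosphate, form irreversibly before harvest and reflect what was free in the cell.

Begin with three matched sets of six-well cultures. One supplies cell volume, one receives plain 80% methanol, and one receives 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7, to report total available cysteine. For standards, combine labelled cysteine (2.5 mM) with either triose phosphate (1 mM) in separate tubes. After one hour at 37°C, stop each with ten volumes of the NEM mixture.

Working on ice, rinse the cells twice with cold saline and scrape into 500 µL of solvent. Clear the lysate (17,000 × g, five minutes, 4°C) and dry 350 µL under vacuum. Take up the residue in 80% methanol at 40 µL per µL of cell volume, vortex and clear again. Withhold a portion for the reversible pyruvate adduct, 2MTDC, before adding equal amounts of the NEM-bearing standards.

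Separate by HILIC, monitoring the conjugates at [M−H]⁻ 192.0336, 2MTDC at [M−H]⁻ 190.0180 and Cys–NEM at [M+H]⁺ 247.0747. Exclude isomeric carboxyethylcysteine by comparing retention and fragments with the standards. Report conjugate-to-standard ratios as fold changes. Sequestration lowers these ratios and raises 2MTDC while sparing Cys–NEM.

The result is relative and responds slowly. It is confounded if treatment shifts triose phosphates or conjugate export, so assay the precursors and the spent medium. Because support is indirect and confined to a few cancer cells' behaviour in culture, verify an increase over 50–800 µM cystine and a decrease when 0.5 µM erastin blocks uptake.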